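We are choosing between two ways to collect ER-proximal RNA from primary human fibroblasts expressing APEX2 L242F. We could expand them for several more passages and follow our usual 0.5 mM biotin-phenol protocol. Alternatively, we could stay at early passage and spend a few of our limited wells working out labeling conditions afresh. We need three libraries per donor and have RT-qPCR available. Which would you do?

The first option treats an established recipe as though it were already efficient for your target. When a recipe was built around some other molecule, that assumption can fail, and scaling up merely feeds more material into an inefficient reaction.

The 0.5 mM dose was built around proteins. Using it for RNA probably inflates the number of fibroblasts you need, so you could spend weeks, and age the cultures, unnecessarily.

I would take the second option, with 5 mM biotin-aniline as the leading candidate. In HEK293T cells it outperforms 0.5 mM for RNA recovery, shows no clear loss of spatial precision and is hardly toxic alone. Leave out 5 mM biotin-phenol, whose extra yield comes with considerably more RNA from the wrong places.

Fibroblasts need their own confirmation. Give matched wells 0.5 or 5 mM biotin-aniline for 30 minutes at 37°C, then 1 mM peroxide for 10 seconds, and quench and extract straight away. Check survival in a well given only probe. Measure percent recovery of a secretory mRNA and a nuclear transcript, avoiding XIST for male donors. Take 5 mM forward if it is tolerated and raises secretory recovery without lowering the secretory-to-nuclear ratio.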